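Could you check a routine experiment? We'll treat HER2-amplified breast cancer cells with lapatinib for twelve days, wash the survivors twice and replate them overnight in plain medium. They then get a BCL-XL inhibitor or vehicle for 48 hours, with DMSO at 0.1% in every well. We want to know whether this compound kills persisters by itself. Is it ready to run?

Solvent toxicity is the usual objection, but your matched DMSO takes care of that. My concern is that "by itself" rests on an earlier treatment having ended when you changed the medium. If a sample still supplies an input, every condition receives it, and its contribution goes unseen. Immunologists meet this with sensitised sugar-detecting cells that signal in supposedly blank wells, probably because the culture contains sugars they recognise.

Your cells could be bringing HER2 inhibition into the assay. You would then credit one compound with the work of two, and conclude that lapatinib was dispensable.

Plain medium is no proof of an uninhibited target. In lung cancer persisters, ALK remains suppressed a day after alectinib is removed. Whether lapatinib does likewise in your line needs testing before you start.

Using your exact washes, collect lysates on days 0, 1, 3, 7 and 15, which covers dosing and readout. Compare the ratio of phosphorylated to total HER2 with that in parental cells and persisters left on drug. As soon as it recovers, test your compound with and without lapatinib, and confirm that the cells are still tolerant. Until then, claim only "sensitive in inhibitor-free medium one day after washout", noting that HER2 may remain suppressed.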